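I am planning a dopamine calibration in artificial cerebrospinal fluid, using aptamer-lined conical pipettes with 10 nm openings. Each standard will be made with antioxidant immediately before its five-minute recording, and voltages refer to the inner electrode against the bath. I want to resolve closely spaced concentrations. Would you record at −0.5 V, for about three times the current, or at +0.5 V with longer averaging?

Dopamine oxidation is the customary concern, but fresh, protected standards and short recordings take care of it.

Your trade-off assumes that reversing the drive on an asymmetric system preserves its percentage response. Yet if a stimulus changes both the asymmetry and the overall ease of flow, those changes cooperate in one direction and compete in the other.

As dopamine contracts the DNA, its charge becomes more concentrated, boosting the negative-bias current and suppressing the positive-bias one. The layer probably becomes less permeable too, which suppresses both. At −0.5 V you could get beautifully clean traces in which all your standards look alike.

Choose +0.5 V, the low-current branch, where the effects combine into a fall that can reach roughly 10%. Take a full sweep with each standard to confirm that rectification strengthens. Then plot the fractional decrease against a blank containing the same antioxidant, and place your closely spaced standards below the point where that curve levels off.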